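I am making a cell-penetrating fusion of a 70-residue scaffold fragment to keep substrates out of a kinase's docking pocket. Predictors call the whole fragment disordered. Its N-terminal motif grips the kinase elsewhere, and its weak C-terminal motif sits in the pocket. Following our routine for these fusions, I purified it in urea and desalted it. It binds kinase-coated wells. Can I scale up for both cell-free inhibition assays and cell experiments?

Make a small native batch before you scale up. Your plate signal could come from the N-terminal anchor alone. Blocking the pocket may require local structure that places the second motif correctly, and desalting does not guarantee its return.

Use cold lysozyme lysis and exclude urea, guanidine and heat from then on. Prepare anchor-inactivated and weak-motif deletion controls alongside it.

The deciding experiment is competition fluorescence polarization with a probe specific for the docking pocket. Determine the probe's affinity for your kinase batch, then fit competition constants for both fusion preparations. Also measure overall affinity in solution, because plate washes magnify differences in dissociation rate. When both motifs work together, the two constants should be close. If the urea batch falls behind mainly in competition, and intact mass shows that its C-terminus is present, scale up natively.

This behavior is not established across many proteins, so your batches may prove equivalent. Denaturation reportedly aids uptake, and cellular chaperones might refold the fusion, but that needs testing and cannot rescue your cell-free assays.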